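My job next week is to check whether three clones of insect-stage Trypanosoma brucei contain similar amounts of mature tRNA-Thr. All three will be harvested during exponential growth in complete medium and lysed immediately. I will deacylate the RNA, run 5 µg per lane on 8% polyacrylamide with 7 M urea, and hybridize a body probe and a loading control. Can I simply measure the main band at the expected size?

The case that would worry me is starvation, when tRNA-Thr loses its CCA and the shorter product runs above the intact form on this gel. I would then want to identify the neighbouring bands by their ends.

These clones, though, will be feeding and growing right up to lysis, so that starvation-induced upper band will be absent. The main full-length band is mature tRNA-Thr, and no ligation test is needed. I will subtract background, divide by the loading control, and compare the clones directly.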